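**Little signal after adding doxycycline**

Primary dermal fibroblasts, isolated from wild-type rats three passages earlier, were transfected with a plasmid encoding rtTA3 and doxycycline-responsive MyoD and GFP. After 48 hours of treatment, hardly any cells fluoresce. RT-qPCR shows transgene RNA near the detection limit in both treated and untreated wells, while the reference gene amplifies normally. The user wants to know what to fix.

**Likely cause:** Delivery or activation has failed. A flat response can also arise in engineered lines that carry the Tet-Off activator tTA, which turns the promoter on before any drug is added. These are primary cells from wild-type animals, so they have no tTA, and their scarce transcript fits the ordinary explanation.

**Remedy:**

1. Transfect a constitutive GFP plasmid of similar size. If few cells light up, adjust cell density and the reagent-to-DNA ratio, or try electroporation.
2. If delivery is good, prepare fresh doxycycline and test 0, 100 and 1,000 ng/mL.
3. If the cells remain dark, verify the plasmid and check that rtTA3 is expressed.
4. Repeat the measurement at 0, 24 and 48 hours with DNase-treated RNA. Subtract reference Ct from transgene Ct to obtain ΔCt, then compute induction as 2^(untreated ΔCt − treated ΔCt).

**After the fix:** Expect the standard Tet-On pattern, with little expression in untreated wells and roughly 10-100 times more in treated ones.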